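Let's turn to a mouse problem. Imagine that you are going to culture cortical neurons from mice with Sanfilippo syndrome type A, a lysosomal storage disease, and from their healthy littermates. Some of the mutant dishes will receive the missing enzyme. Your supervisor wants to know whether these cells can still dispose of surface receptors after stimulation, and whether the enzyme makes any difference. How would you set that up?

Most of you would add EGF and blot for its receptor, EGFR. But in human iPSC-derived MPS VII neuron cultures homozygous for L176F, EGFR disappears normally while CAR, the coxsackievirus and adenovirus receptor, stays put. Enzyme replacement corrects that, and EGFR reveals neither the fault nor the repair. In your mice, this is a risk to check. So blot both receptors in healthy, mutant and treated neurons, with and without ligand, using canine adenovirus type 2 fiber knob for CAR. Confirm loss in healthy cells, and if the mutants also lose both, clear just those two receptors.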